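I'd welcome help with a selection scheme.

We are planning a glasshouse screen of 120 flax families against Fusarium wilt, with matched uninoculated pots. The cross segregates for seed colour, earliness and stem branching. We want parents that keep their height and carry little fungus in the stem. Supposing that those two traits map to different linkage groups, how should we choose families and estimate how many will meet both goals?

You will be ranking entries that also differ in a trait outside your goals. If that trait lifts a score, it gets rewarded as though it were merit. Software for predicting protein partners can top a league table just by favouring proteins that bind themselves, since those guesses are right more often.

Earliness could be doing the lifting here. In Arabidopsis with Verticillium, slow families can be both more stunted and less colonised. Probably for that reason, the best-looking ones tend to harbour more fungus, with a correlation near 0.3. If flax behaves likewise, families good on both counts will be scarcer than independence predicts. That is only a suspicion, and your signs could differ.

Different linkage groups don't establish independence, so calculate the route through development before multiplying pass rates. Record days to maturity in the uninoculated pots. Express inoculated height as a fraction of control height, and measure stem colonisation at a matched developmental stage. Correlate each with maturity and multiply the coefficients. A positive product warns that selecting for height may favour fungal spread. Set a separate threshold for each trait, count the families that actually pass both, and retest them in another season.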